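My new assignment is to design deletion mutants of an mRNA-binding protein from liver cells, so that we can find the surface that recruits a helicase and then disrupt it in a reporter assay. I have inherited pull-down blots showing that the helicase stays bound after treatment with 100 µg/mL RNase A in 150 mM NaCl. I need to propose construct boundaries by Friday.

Before drawing boundaries, I need better grounds for believing that this surface exists. The proteins might sit on one mRNA inside a particle too compact for RNase A to penetrate in that buffer. Any deletion that weakened RNA binding would then lose the helicase, and I would mistake it for the docking site.

My first experiment will therefore use the full-length protein. I will bring lysate to 150, 450 or 600 mM NaCl, halve each batch, and incubate the halves with either 100 µg/mL RNase A or buffer. After identical pull-downs, I will express helicase/bait in the digested half as a fraction of helicase/bait in the matching buffer half, repeating with about four independent lysates.

Should the helicase withstand high salt alone but leave when RNase is included, I will redirect the project toward RNA binding. Should it remain under all conditions, mapping is reasonable, although a third protein could connect the two. If salt alone dislodges it, I will try 300 mM. The evidence behind these concentrations is limited, so my controls must determine the usable range.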